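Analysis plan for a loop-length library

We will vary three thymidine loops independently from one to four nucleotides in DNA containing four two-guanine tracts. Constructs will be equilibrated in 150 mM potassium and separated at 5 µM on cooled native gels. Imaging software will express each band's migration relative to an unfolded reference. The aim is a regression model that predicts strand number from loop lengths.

Strand number will not be coded from a migration threshold. Two-tetrad monomers with anticlockwise lateral loops can lag behind the unfolded reference and overlap multimers. Because loop lengths also influence topology, a threshold would make the model mistake a change of fold for association.

Slow constructs will start as unassigned. A monomer call will require agreement among several imino shifts above 12.0 ppm, immediate loss of those signals in D2O, and superimposable heating and cooling curves at 5 µM (295 nm, 0.2°C per minute). Shifts mainly below 11.7 ppm, overnight protection and hysteresis will support a multimer call.

The outcome is defined at 5 µM. Since the dimer-to-monomer ratio is the association constant multiplied by free monomer concentration, multimers found only at NMR concentrations will not decide it. Mixed spectra will be repeated after separate tenfold reductions in DNA and potassium, with relatively strengthened peaks assigned to monomers.

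Evidence linking particular loops to slow monomers is sparse, so any such topology will be checked by two-dimensional NMR. Unresolved constructs will be reported separately.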